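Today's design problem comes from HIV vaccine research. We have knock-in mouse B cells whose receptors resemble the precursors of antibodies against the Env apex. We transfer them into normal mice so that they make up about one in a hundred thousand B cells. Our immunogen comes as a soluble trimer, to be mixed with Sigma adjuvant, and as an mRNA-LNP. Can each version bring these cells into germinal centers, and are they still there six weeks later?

A specialist would notice the combination of rare precursors, a soluble apex trimer and Sigma adjuvant. Put that formulation into muscle to match the mRNA, and you may see almost no priming. Put the same dose into the peritoneal cavity, and it can work. The apex needs an intact trimer, so perhaps structure is lost after intramuscular delivery, but that explanation is untested.

Our central decision, then, is to test the protein intraperitoneally and look in the spleen. Intramuscular protein becomes a third group, the route control.

Immunize 24 hours after transfer, using spare recipients to confirm the splenic precursor frequency. For each protein dose, dilute 10 μg in 100 μL of PBS, add 100 μL of adjuvant, and mix for at least 25 minutes. Inject the 200 μL into the lower right abdomen with a 26–27G needle at about 30°. The mRNA mice get 10 μg in 100 μL total in the thigh muscles. Keep all muscle injections within approved volumes.

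Take spleens after abdominal injections and inguinal nodes after thigh injections. Day 8 reveals early protein priming, day 13 is your comparison, and day 42 answers the persistence question. Divide donor germinal center B cells by all germinal center B cells and multiply by 100. Confirm specificity with antigen and epitope-knockout probes.

What if you find nothing? Host germinal centers do not prove that the apex survived. Check epitope-specific serum IgG and an intraperitoneal positive control with about 100 precursors per million. Even by this route, expect weak responses with low-affinity precursors, and weak, brief ones near one per million.

Finally, remember that you are comparing regimens that differ in route, tissue, effective dose and membrane anchoring. The route effect rests on limited mouse evidence with one trimer and adjuvant. Pilot both routes for new formulations, and do not infer failure in primates.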